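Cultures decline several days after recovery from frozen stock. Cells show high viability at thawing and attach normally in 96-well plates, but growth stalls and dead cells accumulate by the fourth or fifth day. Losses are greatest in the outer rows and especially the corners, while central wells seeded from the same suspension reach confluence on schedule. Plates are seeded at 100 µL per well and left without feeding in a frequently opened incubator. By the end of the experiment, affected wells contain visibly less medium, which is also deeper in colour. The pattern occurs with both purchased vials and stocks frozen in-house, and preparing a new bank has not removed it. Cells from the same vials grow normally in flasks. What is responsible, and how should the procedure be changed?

Evaporation from the outer wells is responsible. Water loss concentrates salts and waste until the medium becomes damagingly hypertonic, which explains the reduced volume, deeper colour and vulnerable corners. Healthy central wells and flasks show that the frozen stocks are sound.

Change the procedure as follows:

- Fill the 36 perimeter wells with 200 to 300 µL of sterile PBS or water, and use only the inner 60 for cells.
- Increase the culture volume to 200 µL, keeping the cell number per well unchanged.
- Replace half the medium every 48 hours if the assay permits, including any treatment at its working concentration.
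- Keep the incubator water pan filled and place plates towards the back, preferably in an incubator that is opened less often.

If all 96 wells are needed, use plates with a fillable moat or a gas-permeable seal designed to limit moisture loss. A loosely covered box containing a dish of sterile water is an inexpensive alternative.

To confirm the correction, run the old and revised arrangements side by side for five days, then compare volume and growth in the outermost seeded wells and the centre. Aim for less than about 5 to 10% volume loss. Randomise treatment positions in future experiments, and repeat earlier ones in which controls or extreme doses occupied the edges, since position may have distorted those results.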